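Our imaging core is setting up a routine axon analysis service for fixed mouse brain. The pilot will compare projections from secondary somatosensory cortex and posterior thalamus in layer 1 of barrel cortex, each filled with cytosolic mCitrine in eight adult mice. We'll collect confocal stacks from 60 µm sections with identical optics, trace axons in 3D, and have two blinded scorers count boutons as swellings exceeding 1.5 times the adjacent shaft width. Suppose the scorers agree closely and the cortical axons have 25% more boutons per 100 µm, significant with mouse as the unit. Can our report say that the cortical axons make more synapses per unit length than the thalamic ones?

We have a 25% difference in counted swellings, so let's ask how easily that could arise with equal synapse densities. Blinding and close agreement make scorer bias unlikely, 3D tracing handles foreshortening, and using the mouse as the unit avoids pseudoreplication. We can accept the difference in counts.

To convert it to synapses, we need both pathways to have about the same number of synapses per counted swelling. If our criterion captured 75% of cortical synapses and 60% of thalamic ones, we would get the entire 25% with no true difference. Is a gap that size plausible?

These shafts are roughly 0.1–0.3 µm wide, and confocal lateral resolution is about 0.25 µm. Combining width and blur approximately in quadrature, a 0.15 µm shaft appears 0.29 µm wide, so a bouton must really be about 0.36 µm across to pass. On a 0.3 µm shaft, it must reach about 0.53 µm. Many small boutons fall between those sizes, so identical optics and an identical rule can give different detection rates when axon calibers differ.

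Even perfect optics would leave a problem. Cytosolic mCitrine reports volume, while synapses can sit on stretches with almost no swelling, and a swelling can hold no synapse, one or several. These proportions can vary among pathways, though labs report mixed results on how far swelling counts depart from synapse counts. If a quarter of thalamic boutons made a second synapse and cortical boutons made one each, that alone would erase the difference. We don't know the actual proportions here, and more mice or scorers would not reveal them.

The risk that bouton shape is masquerading as synapse number is therefore too large for the report to claim more synapses. We should write that the cortical axons have 25% more morphologically defined boutons per unit length, give the criterion, and state that synapse density was not measured. A synaptic claim would first need calibration in each pathway by volume electron microscopy of labeled segments, including their shafts.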